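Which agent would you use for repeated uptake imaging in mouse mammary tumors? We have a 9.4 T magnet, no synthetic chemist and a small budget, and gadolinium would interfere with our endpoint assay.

I'd use iopamidol with CEST. It is an inexpensive, metal-free CT agent that comes sterile, clears quickly through the kidneys, and has peaks at 4.2 and 5.5 ppm that separate well at 9.4 T. Like gadolinium agents, it reports perfusion and extracellular uptake.

A usual dose is 4 g iodine/kg, or about 215 µL of the 370 mg iodine/mL solution for a 20 g mouse. Warm it to reduce viscosity and inject slowly through a tail vein catheter. Start with 3 µT saturation for 5 seconds, collecting Z-spectra before injection and for 30 minutes afterward. Correct for B0, subtract the baseline, and report both enhancement at 4.2 ppm and the fraction of tumor enhancing. Use fat suppression, because the mammary fat pad distorts the spectra.

Keep the mice warm and hydrated, and scan once or twice weekly to spare their kidneys and tail veins. Before committing, spike some iopamidol into your endpoint assay to check compatibility.

Iohexol is a good substitute if it is easier to obtain, although you lose iopamidol's two-peak pH measurement. If you mean cellular uptake, choose 3-O-methylglucose, which enters through glucose transporters and is essentially unmetabolized. Try 1.5 to 3 g/kg and measure near 1.2 ppm. Ordinary glucose is cheapest, but its signal tends to be small and variable.

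Another option is aspirin DL-lysine, which is CEST-silent but rapidly becomes salicylate (9.6 ppm) and may reach tissue better than salicylate itself. Inject 100 µL of fresh 300 mM solution IV and scan at 6 µT for an hour. Pilot tolerability and your endpoint first, since repeated high doses could alter tumor biology.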